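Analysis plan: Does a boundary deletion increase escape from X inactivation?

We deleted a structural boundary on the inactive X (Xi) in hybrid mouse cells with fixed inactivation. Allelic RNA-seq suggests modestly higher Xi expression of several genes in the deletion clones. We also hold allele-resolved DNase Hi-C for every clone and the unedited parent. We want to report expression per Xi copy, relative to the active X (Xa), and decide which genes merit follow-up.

Hi-C pairs within a chromosome (cis) inflate the apparent abundance of the Xi, so our copy correction will use interchromosomal (trans) pairs alone. An estimate from all pairs could be high by a tenth or a fifth, enough to erase a modest real increase in expression per copy. Scaling to the parent would not reliably help, since clones with altered folding can carry more inflation than the parent does.

Each library will be processed independently.

1. We will remove duplicates, require mapping quality of at least 30 at both ends, and retain trans pairs, omitting those between the two X homologs.
2. We will tally ends by chromosome and parent, using only the variants on the end being counted. For chromosome c, I(c) is the count from the Xi's parent and A(c) is the count from the Xa's parent.
3. We will plot I(c)/A(c) for all autosomes and remove clear outliers from the baseline, including in the unedited line.
4. We will calculate R = [I(X)/A(X)] / [ΣI(c)/ΣA(c)], summing over retained autosomes.
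5. We will treat R as balanced if it lies within the spread of autosomal ratios normalized the same way. Values near 2, 0.5 and 0 indicate Xi gain, Xa gain and Xi loss, respectively, and intermediate values suggest mixtures.
6. We will recalculate with all pairs, cis pairs, and cis pairs at least 20 kb apart. An excess absent from trans will be treated as a probable contact artifact.
7. Balanced clones will receive no copy correction. Where imbalance is confirmed by genomic DNA or ChIP input, we will divide Xi/Xa expression by R, excluding clones that have lost the Xi.

X-paint FISH will distinguish 1:1 from 2:2, and Xist RNA FISH will verify inactivation. These independent checks matter because the bias has no established mechanism, trans counts may respond to compaction or nuclear position, and their ability to detect low-level mosaicism is unknown.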